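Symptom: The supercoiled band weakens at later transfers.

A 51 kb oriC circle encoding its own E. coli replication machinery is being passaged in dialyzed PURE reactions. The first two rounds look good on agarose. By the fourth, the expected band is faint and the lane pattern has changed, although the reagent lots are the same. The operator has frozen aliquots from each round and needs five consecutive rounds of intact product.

This pattern can develop when large circles break and are religated into smaller ones, which copy faster using the shared proteins. Look for bands accumulating below the full-length product. Moving to droplets may seem unavoidable, but these competitors probably form during incubation, and slowing their formation can be enough for five rounds.

Restart from clean stock. Do not use a late aliquot, because this remedy has not been shown to clear established competitors. Put 8% (w/v) dextran 200,000 on both sides of the membrane at every passage. Retain the inward-facing ter sites, Tus, RecG, RecJ and exonucleases I, III and V, although they are insufficient alone.

Dialyze 10 µl containing 50 pM template against 150 µl across a 6–8 kDa membrane, shaking for nine hours at 37°C. Divide supercoiled output by input, and dilute by that factor into fresh mix.

Carry a control lacking dextran through round three or beyond. The fix is working if amplification holds steady and lower bands do not build up. How dextran protects remains unproven, and much longer series may still need compartments.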